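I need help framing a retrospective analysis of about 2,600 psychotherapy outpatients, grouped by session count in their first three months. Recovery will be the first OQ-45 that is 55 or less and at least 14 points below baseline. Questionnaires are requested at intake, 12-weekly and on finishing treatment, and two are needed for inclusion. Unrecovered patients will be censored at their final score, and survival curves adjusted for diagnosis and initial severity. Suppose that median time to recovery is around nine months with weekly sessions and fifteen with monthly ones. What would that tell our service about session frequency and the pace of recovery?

A patient can recover on any day, but your records only notice at the next questionnaire. If weekly attenders completed more forms, they would be detected sooner and have more chances of a lucky low score. Here, though, both groups share a 12-weekly schedule. Detection lags by roughly six weeks on average, and an earlier discharge form can advance it by at most one interval. Producing a six-month gap would require monthly attenders to miss forms much more often, which your completion records can show. Timing alone is unlikely to explain it.

Patients also leave for reasons related to how they feel. Someone who improves and drifts away is censored as unrecovered, while someone who gives up is treated as having the same prospects as those who stay. This makes the absolute medians uncertain, but erasing the gap would need substantially different leaving patterns between groups. Compare their censoring rates, last scores and exclusions for having only one form.

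Finally, frequency was not assigned at random. Motivation and stable circumstances could favour both attendance and recovery, although clinicians often see struggling patients more frequently, which works the other way. Your adjustments cover only part of this.

The result would reasonably tell your service that, among patients with follow-up scores, weekly early attendance is associated with recovery about six months sooner at comparable diagnosis and severity. That supports trying more frequent early sessions. It would not establish that switching a patient saves the full six months, or that more patients ultimately recover.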